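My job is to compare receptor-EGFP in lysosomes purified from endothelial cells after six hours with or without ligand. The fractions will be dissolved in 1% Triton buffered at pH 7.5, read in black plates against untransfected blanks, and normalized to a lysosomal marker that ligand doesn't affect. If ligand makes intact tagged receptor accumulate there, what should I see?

Uneven organelle recovery is the obvious worry, but the marker normalization covers that.

More interesting is that I am relying on a solution to reach something that starts out enclosed. A barrier can make a responsive target seem inert. A reagent aimed at a transporter's inward-facing cysteine, for instance, looks weak when too little crosses the cell membrane. Likewise, lysosomal GFP can stay dark in fixed cells until they are permeabilized, possibly because the neutral buffer fails to clear the acid within.

That requires a surviving compartment, though, and my fractions will be dissolved. With no membrane left, every tag sits at pH 7.5, where EGFP fluoresces well.

I therefore expect more green per unit of marker in the ligand-treated fractions. I will read the plates as planned, subtract the blanks, normalize and compare the two conditions directly.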